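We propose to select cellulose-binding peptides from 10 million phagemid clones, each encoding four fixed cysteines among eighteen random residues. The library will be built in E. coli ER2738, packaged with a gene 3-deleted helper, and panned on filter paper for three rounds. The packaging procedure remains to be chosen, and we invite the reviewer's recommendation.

The choice should turn on whether the cells making the library can also receive it. When they can, a sequence that injures its host has a possible path through the whole population. ER2738 bears F pili, and some of these cysteine-rich peptides may be poorly tolerated. Simply adding helper phage might then give a sparse stock, and a failed selection would be blamed on the peptides. Losses of several logs relative to the parent are known for just one helical scaffold, with reinfection a suggested cause, so this needs checking here.

Superinfect the empty vector, the library and a 1:1 mixture on a small scale. If the library yields well, keep that method. A poor library yield, with the mixture far below half the vector's, would indicate suppression of healthy producers.

For that outcome, budget for electrocompetent F-negative cells, such as DH5alpha, previously transformed with helper DNA. Electroporate the purified pool to obtain 30 million transformants, and produce overnight at 32°C under both selections. ER2738 would still serve for construction, titers and recovery of bound phage.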